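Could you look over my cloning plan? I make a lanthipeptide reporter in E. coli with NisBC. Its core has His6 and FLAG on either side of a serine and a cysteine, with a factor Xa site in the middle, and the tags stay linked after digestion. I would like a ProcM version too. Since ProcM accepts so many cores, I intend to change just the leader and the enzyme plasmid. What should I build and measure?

Add one more change: build the ProcM reporter with HA in place of FLAG. The synthetase has to work on everything you put after the leader, and accepting many natural cores does not guarantee that it will accept an epitope tag. FLAG is acidic and densely charged, and a core carrying it can go uncyclized by ProcM even though NisBC handles it well. HA is closer to neutral and is the better starting choice.

Make your planned FLAG version as well, expecting that it may fail. Express both with and without ProcM, and include alanine replacements of each ring residue to define background. Capture by His6, detect the other tag, and calculate percent resistance as 100 times the digested signal divided by the mock-digested signal. Carry forward the version that clearly exceeds its controls. If neither does, check ProcM on a natural substrate.

Support for this tag preference is limited, and nobody has established how much charge is too much. Running both versions will settle the matter for your core.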